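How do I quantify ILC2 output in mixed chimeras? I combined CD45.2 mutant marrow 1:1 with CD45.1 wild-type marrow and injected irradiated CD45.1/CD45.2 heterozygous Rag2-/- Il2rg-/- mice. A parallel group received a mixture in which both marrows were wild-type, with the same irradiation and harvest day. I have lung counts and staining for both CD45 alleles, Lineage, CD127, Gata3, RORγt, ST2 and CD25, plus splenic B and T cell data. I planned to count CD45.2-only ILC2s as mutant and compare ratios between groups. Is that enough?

Plot CD45.1 against CD45.2 and take the two single-positive populations as your two donors, just as you planned. Your design supports that assignment.

It would fail if the recipients were plain CD45.2. Rag2-/- Il2rg-/- mice can have leftover immature lung cells that enter a Gata3-based gate, and these would be scored as mutant even with a CD45.1 competitor present. That observation rests on limited flow data and is not universal, so anyone using that design should check ungrafted animals of their own. Your recipients express both alleles, which puts any such cells in the double-positive quadrant, outside either donor gate. You can run the standard analysis:

1. Select live singlets and separate the CD45.1-only and CD45.2-only cells.

2. Confirm that each marrow engrafted, using its contribution to splenic B or T cells.

3. Within each donor's lung cells, select Lineage- CD127+ Gata3-high RORγt- events, followed by ST2+ CD25+ events. The alleles tell you the source, while these last two markers tell you the cells have matured. The wild-type donors should give a clear population.

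4. Calculate absolute numbers along with frequencies.

5. For every mouse, divide the CD45.2-only mature ILC2 count by the CD45.1-only count. Form the same ratio for marker intensities within that gate.

6. Compare the mutant group's ratios with those of your all-wild-type group. That group is a better reference than the injected 1:1 ratio, since engraftment can favor either marrow. In irradiated recipients, CD45.2 tends to pull ahead over time, although CD45.1 may lead slightly at first.

A count ratio clearly below the control ratio means the mutant marrow contributes less to the ILC2 pool under competition. Looking at the B and T cell ratios will help you judge whether that disadvantage extends to other lymphocytes. Even a small, clean CD45.2-only ILC2 population can be credited to the mutant graft.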